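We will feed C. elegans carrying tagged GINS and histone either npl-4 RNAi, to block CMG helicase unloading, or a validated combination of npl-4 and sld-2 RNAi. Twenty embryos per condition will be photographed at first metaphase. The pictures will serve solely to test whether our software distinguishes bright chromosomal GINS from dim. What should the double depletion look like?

Comments: The pictures come well after the event being perturbed. Such a delay misleads when something forms, disappears, and is then assumed never to have existed. Embryos lacking SLD-2 invite that mistake. They recruit GINS in S phase and are slow to activate the helicase, yet retain little in mitosis, possibly because inactive CMG is unstable. Telling this from failed assembly takes imaging just after meiosis II.

Your software test, however, makes no claim about how the chromosomes became dim. Expect little chromosomal GINS in the double depletion, which is what you need, and proceed as drafted.

1. Prepare both RNAi conditions in parallel.
2. Identify first metaphase by the histone signal.
3. Photograph GINS at identical settings.
4. Compare the software's calls with manually measured intensities.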